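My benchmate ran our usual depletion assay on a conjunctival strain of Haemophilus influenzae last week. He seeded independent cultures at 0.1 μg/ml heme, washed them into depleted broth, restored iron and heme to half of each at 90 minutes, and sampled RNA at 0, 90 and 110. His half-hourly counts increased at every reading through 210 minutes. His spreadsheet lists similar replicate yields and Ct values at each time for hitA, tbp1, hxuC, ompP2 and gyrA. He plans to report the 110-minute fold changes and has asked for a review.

His plan is sound, and the review can follow the normal order.

First, read the growth curve beyond the final harvest. Low-heme seeding causes trouble in sensitive strains, whose RNA may already be unreliable when counts crest. Even a small, repeatable fall afterward would call the preceding samples into question and justify reseeding with about 2 μg/ml heme. Here, growth continued for 100 minutes past the last extraction, so that warning is absent.

Second, look across the independent cultures at each sampling time, including the first. Total RNA and target measurements are similar between replicates. Together with the sustained growth, this shows that the strain tolerates the seed he used. He can keep his samples and his recipe.

Third, normalize each measurement by subtracting that sample's gyrA Ct from the target Ct. This gives ΔCt, which gets smaller as relative expression increases.

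Fourth, make the routine check of regulation. Expression of hitA, tbp1 and hxuC should increase between 0 and 90 minutes and drop in the supplemented halves by 110. Expression of ompP2 should remain roughly level throughout.

Fifth, pair the two halves of each culture at 110 minutes. Take the depleted ΔCt minus the replete ΔCt to obtain ΔΔCt, and convert it with 2^(−ΔΔCt). The three uptake genes would normally be at least severalfold higher in the depleted half, with ompP2 near one.

Finally, summarize the independent cultures by averaging their ΔΔCt values and converting that mean to a fold change. Show the individual values too, and state the medium, sampling time and seed heme concentration. Anyone comparing this strain with another will need to know whether both were prepared alike.

Nothing in these records calls for a heme titration or a repeat run. He should finish the calculation and write it up.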